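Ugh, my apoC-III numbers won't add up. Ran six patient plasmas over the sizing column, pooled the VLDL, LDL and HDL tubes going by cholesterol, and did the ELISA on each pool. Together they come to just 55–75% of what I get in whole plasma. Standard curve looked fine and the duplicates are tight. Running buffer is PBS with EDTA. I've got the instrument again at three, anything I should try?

My first bet is that some apoC-III is in tubes you didn't pool, since small HDL and lipid-poor apoC-III elute late and carry little cholesterol. At three, rerun one of the worst samples and keep everything from the void to the end of the column volume. Save some of that same plasma for the ELISA.

These are the causes I'd check, in order:

1. The pools may be too narrow. Assay the gaps and everything after HDL in small pools, using the original tubes too if you have them. If the missing material is there, widen the windows or report it separately.

2. Dilute apoC-III may be sticking to plastic. Collect into low-binding tubes containing enough concentrated BSA to give 0.1%, and see whether recovery improves in your usual three pools. Keep detergent out of the running buffer, because it moves apolipoproteins off their particles.

3. The ELISA may read fractions and plasma differently, which tight duplicates won't reveal. Assay both at two or three dilutions in kit diluent, and spike one pool with standard. If corrected values disagree or spike recovery falls outside about 80 to 120%, find a dilution range where they agree and match the buffers.

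4. Sample may be lost before or on the column. Compare total recovered cholesterol with the amount injected. If that's also 55 to 75%, check loop filling, filters and whether a clarifying spin left floating VLDL behind. Loading no more than half the loop volume avoids injection losses.

Before three, check that you compared mass, using concentration times full pool volume against plasma concentration times volume injected. Weigh a few fractions to confirm their volume, too.

If the gap persists, report each class as a share of recovered apoC-III with the recovery alongside, bearing in mind that losses may differ between classes.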